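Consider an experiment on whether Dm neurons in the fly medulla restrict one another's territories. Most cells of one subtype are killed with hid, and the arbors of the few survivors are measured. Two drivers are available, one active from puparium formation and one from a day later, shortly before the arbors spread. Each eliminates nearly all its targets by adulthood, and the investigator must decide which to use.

Measure each driver's loss while the arbors are spreading, and use whichever leaves less membrane without disturbing the medulla. Coexpress membrane GFP and sample early, midway and late in growth. For equivalent regions, take R as mean GFP over mean neuropil counterstain. Loss equals 1 − mean R(ablated) / mean R(stage-matched control).

Adult counts conceal differences in speed. Killing and clearing neurons can take days, leaving perhaps half their signal two days after onset, and those remnants may still confine survivors. Evidence for that rate is slim, so rely on your own time course.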